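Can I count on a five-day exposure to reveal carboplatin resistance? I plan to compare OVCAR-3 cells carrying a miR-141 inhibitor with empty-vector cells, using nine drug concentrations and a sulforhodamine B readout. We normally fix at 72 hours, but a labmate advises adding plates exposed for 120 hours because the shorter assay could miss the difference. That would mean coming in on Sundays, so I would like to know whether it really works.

Yes, it works in these cells. Inhibiting miR-141 or miR-200c in OVCAR-3 gives no apparent carboplatin resistance by sulforhodamine B at 72 hours, but more than tenfold resistance at 120 hours. The reason is unsettled, but you should expect to need the five-day plates, even if paclitaxel gives you a shift in three.

Seed both lines for both durations, at a density that keeps untreated wells growing to the end. You could start with 2,500 cells per well in 96-well plates. Add some lower concentrations, since the IC50 may fall with longer exposure, and fix a spare plate when you dose.

At each time, normalize each line to its own untreated wells and divide the inhibitor line's IC50 by the control's. Then correct for growth with GR = 2^[log(T/T0)/log(U/T0)] − 1, using the treated (T), untreated (U) and dosing-day (T0) signals. Repeat the experiment independently.

If correction erases the late gap, suspect unequal growth. If the gap remains, report resistance at 120 hours, with the ratio and its confidence interval.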